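In Bacillus subtilis lacking the light sensor YtvA and growing in a mother machine, a microfluidic device, 60 µg/ml mycophenolic acid (MPA) raises a reporter for the stress regulator σB about tenfold more slowly than another energy stressor, 40 µM CCCP. In salt-free, phosphate-buffered LB at 37 °C, the MPA signal reaches half-maximum in about three hours and stays high. The CCCP signal reaches half-maximum within half an hour and is transient. Scoring both within the first hour therefore misses most of the MPA response.

The likely explanation is that MPA acts indirectly by depleting guanine nucleotides, while CCCP blocks ATP production directly. Alternatively, MPA could enter cells slowly, or slowed growth could let fluorescent protein accumulate.

Set your schedule with one pilot run.

1. Measure the tubing delay with dye, and time everything from drug arrival. The delay can approach an hour at 1.5 µl/min.
2. Establish exponential growth; 10–12 hours without stressor is workable.
3. Run MPA, CCCP and matched DMSO solvent controls in parallel, imaging every 10 minutes for at least 10 hours. Record elongation and a constitutive (always-on) reporter.
4. Remove dying or crowded lineages. This eliminates spurious single-cell peaks but barely changes averages.

If the population-average MPA signal rises slowly, score where it flattens. First try averaging four to six frames once (signal − baseline)/(maximum − baseline) stays above 0.9. Six to eight hours is a starting guess, so extend the run if the signal is still climbing. If it peaks early, score that peak. If neither drug works, check dose and delivery.

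If growth slows or the constitutive signal rises, correct for reduced dilution by growth. Also test a ΔrsbP strain, which lacks energy-stress signalling to σB. Any rise that persists there has another source.

Whether MPA protects against a later challenge, or whether protection requires the plateau, isn't established. For such priming experiments, compare survival after early and late challenges, including DMSO and σB-deletion controls. Base exclusions only on pre-challenge frames.

MPA also acts slowly in flasks, but the exact timing needs checking there. Run a time course for other doses, strains, media or devices, for other nucleotide-depleting drugs such as decoyinine, and for gradual starvation. Dose alone can change the response's shape: ethanol gives a transient spike at 2% but adds a sustained signal at 4%.

Early scoring is right for 40 µM CCCP or 2% ethanol in this strain and device, because waiting hours misses the peak. For full reporter signal with 60 µg/ml MPA, allow hours and score on the plateau you measured.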